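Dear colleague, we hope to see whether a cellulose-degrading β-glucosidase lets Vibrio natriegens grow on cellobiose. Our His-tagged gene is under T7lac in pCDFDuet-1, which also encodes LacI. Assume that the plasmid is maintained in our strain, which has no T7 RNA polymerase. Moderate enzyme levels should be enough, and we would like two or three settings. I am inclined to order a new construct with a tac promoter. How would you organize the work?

Hold the order until you have one immunoblot. Lacking T7 polymerase does not guarantee silence: E. coli U65 lacks it and still produces the transcription factor RutR from a modified pRSFDuet-1, at above-native levels tuned by IPTG. Carrying that over to Vibrio, a stock vector and your enzyme would be a guess. If it does carry over, though, you would be buying something you already have.

Set up cultures on a carbon source the strain already uses, with IPTG at 0, 3, 10, 100 and 1000 µM. Take each at the same density, such as OD600 0.6. Probe for the His tag next to an empty-vector sample, and correct for total protein in each lane.

For the growth experiment, include empty vector at every dose you use. That reveals any effect of IPTG, and uninduced cells cannot be assumed to lack enzyme.

If the bands are absent, inadequate, excessive without inducer, or too uniform to provide several settings, order the tac construct. If they climb through a useful range, choose three doses and start the cellobiose cultures.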